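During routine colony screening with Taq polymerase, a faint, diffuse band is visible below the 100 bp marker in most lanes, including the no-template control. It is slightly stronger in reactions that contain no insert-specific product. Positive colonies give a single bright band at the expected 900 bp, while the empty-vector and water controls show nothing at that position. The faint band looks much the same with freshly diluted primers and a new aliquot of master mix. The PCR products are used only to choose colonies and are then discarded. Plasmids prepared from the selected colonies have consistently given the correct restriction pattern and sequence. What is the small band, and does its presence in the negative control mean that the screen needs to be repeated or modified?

The small band is almost certainly primer dimer, and the screen does not need repeating or modifying. Primers can anneal to each other and be extended without any template, which explains its presence in the water control. It is stronger in negative reactions because no real product is competing for reagents, and fresh aliquots make no difference because it arises from the primer sequences themselves.

Contamination that mattered would give a 900 bp band in the controls. Yours show none, and the digests and sequencing confirm that you are picking the right colonies.

If it ever becomes distracting, halve the primer concentration or use a hot-start Taq. Otherwise, keep scoring the 900 bp band as you are.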